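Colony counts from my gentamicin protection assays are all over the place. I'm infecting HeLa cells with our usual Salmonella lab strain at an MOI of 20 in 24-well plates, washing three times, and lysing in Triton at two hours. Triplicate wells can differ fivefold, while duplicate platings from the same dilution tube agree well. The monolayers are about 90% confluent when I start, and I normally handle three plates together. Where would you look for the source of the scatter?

My first suspect is uneven cell loss during washing. Your duplicate platings clear the plating step, and infected HeLa cells lift easily, especially if wells sit dry while you aspirate three plates. Handle one plate at a time, empty only a few wells at once, and run warm PBS containing calcium and magnesium down the wall.

Next comes incomplete lysis or mixing, which duplicates from one tube won't reveal. Give each well 10 minutes in 1% Triton, pipette ten times across the bottom, then vortex the whole lysate and every dilution, changing tips between steps.

Third is uneven infection, since Salmonella invades within minutes. Use one well-mixed inoculum in medium, spin it on at 500 g for five minutes, and stagger plates so each gets the same infection time and gentamicin exposure, typically an hour at 100 µg/ml.

To separate these, infect twelve wells on one plate. Just before lysis, stain six with crystal violet, then lyse the others and make two independent dilution series from each. Patchy staining implicates washing, disagreeing series implicate mixing, and tight counts suggest that handling three plates was the trouble.

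If intact wells still disagree, plate the final wash to check for surviving extracellular bacteria. Should many grow, increase the gentamicin volume to cover any inoculum left on the walls.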